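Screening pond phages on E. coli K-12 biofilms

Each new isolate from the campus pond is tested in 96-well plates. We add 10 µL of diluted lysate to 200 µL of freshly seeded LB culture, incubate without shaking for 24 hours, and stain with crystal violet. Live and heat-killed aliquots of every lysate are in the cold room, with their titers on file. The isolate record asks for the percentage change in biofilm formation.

1. Give reference wells 10 µL of plain LB on every plate. Killed lysate is an unsafe reference because it can boost biofilm, masking stimulation and making inhibition or removal look too strong.
2. Run live and killed aliquots as two treatments at the same dilution and volume, so that their effects are comparable.
3. Read OD600 before washing, because a phage can reduce suspended cells while increasing attachment.
4. Subtract blanks and average replicate wells within each experiment, since staining varies from day to day.
5. Enter 100 × (live − LB)/LB in the record. This denominator matters most, as the wrong one can reverse the sign. The figure describes the whole lysate, including debris.
6. Enter 100 × (killed − LB)/LB on its own line. Do not subtract it from the live result, because live lysate may not share the effect.
7. Check killed/LB for every isolate. Other groups have had mixed results, so ours may be neutral, but only a ratio consistently near one shows that.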